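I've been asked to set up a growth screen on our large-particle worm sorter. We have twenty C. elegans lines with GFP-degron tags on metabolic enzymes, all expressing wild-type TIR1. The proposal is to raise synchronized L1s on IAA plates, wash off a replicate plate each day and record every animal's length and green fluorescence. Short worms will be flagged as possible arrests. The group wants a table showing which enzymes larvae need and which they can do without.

The standard shortcut would be to count long, dark worms on one auxin as negatives, but that could discard enzymes that matter. IAA and K-NAA can give the same line different fates, and neither wins consistently. Measuring thousands of animals only makes the answer for IAA more precise. The green channel cannot rescue me either, because GFP loss does not forecast the stronger phenotype.

So each line, plus the TIR1-only parent, gets four arms: 4 mM IAA, matching ethanol, 4 mm-free plain medium with no additives, and 4 mM K-NAA. If plates run short, I can start with IAA and repeat every negative or weak line on K-NAA. I cannot guess how many calls will change, given how few proteins have been examined.

I'll measure at least 100 animals per arm daily until day four, using the microscope to confirm stages, gonads and depletion across tissues. Repeatable arrest in either auxin arm, with sound controls, counts as a requirement. Only lines that deplete and develop normally in both get "no requirement detected."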